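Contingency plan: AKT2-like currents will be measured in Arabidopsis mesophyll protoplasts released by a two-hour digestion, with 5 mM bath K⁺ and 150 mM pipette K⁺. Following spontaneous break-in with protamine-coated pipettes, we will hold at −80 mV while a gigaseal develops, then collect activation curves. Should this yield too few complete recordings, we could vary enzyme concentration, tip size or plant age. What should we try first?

Reviewer's comment: All three alternatives change the materials while retaining the condition under which the unsealed cell waits. A setting regarded as neutral tends to escape troubleshooting. If it is itself harmful, every variation inherits the harm, and none reveals its source.

The constant here is −80 mV. Its closeness to K⁺ equilibrium makes it look gentle, but in leaf protoplasts of this species that break in before sealing, negative holding often sets off a rising inward current that ends with the cell's loss. The applicants could spend weeks rejecting perfectly good digests. Why it happens is not known, and with only one laboratory's experience available, no safe negative voltage can be named.

I would change the hold first, and preferably in the primary protocol. Set the command to 0 mV before approaching the cell, and wait for the current to wane and stabilize, as it usually does within ten minutes. Use small steps to assess input resistance and access. Most of the AKT2-like conductance can be active at this hold, so avoid ordinary leak subtraction and include positive steps to close the channels. Collect the curves with one-second commands from +120 to −160 mV, giving the cell 20–30 seconds at 0 mV between sweeps.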